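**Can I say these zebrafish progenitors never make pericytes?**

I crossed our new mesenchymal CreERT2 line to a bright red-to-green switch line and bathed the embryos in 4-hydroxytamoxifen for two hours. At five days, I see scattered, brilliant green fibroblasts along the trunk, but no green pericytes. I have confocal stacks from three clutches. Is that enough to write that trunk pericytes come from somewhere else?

**Best answer**

Not yet. Brightness tells you how visible a switched cell is, but says nothing about how many progenitors switched. After a short pulse, a reporter that recombines poorly can light up one descendant population and miss another entirely. Even mouse reporters sharing a locus can differ more than tenfold. That won't rank your fish lines, so test them directly.

1. Cross your driver to a second switch line, ideally obtaining siblings with one reporter or the other. Both reporters must be capable of expression in pericytes.
2. Treat the siblings together, keeping some untreated to reveal leak.
3. Use flow cytometry to divide switched cells by live cells. Calculate the ratio between reporters separately for several clutches.
4. Search deep stacks with a pericyte marker, and divide labeled pericytes by all labeled cells for each line.

If pericytes appear, confirm them with another marker and check where the driver was expressed during treatment. Until you have a sensitive second reporter, write that pericyte labeling was undetected, but incomplete recombination leaves a contribution possible.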